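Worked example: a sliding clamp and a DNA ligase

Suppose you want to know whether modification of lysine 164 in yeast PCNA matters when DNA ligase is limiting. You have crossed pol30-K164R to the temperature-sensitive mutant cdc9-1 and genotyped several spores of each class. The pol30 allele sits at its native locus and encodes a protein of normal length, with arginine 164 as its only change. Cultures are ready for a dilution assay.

Proceed with these strains. Rebuilding is warranted when a point mutant also carries a tag, which might reverse an interaction in a way that a tagged wild type would miss. Limited evidence from net1-6cdk suggests this can happen. Here the substitution is the protein's only change, so that concern does not apply. Spot tenfold dilutions of independent double mutants beside their single-mutant siblings, on both sides of the cdc9-1 temperature limit. Read better growth than cdc9-1 as suppression, and worse growth than the single mutants predict as enhancement.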